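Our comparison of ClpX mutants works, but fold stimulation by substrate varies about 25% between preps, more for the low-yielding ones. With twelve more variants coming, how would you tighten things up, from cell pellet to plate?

I would first plot basal and stimulated rates separately. Poor preps often carry proportionally more contaminating ATPase, which inflates the basal rate and compresses the ratio. If the stimulated rate varies instead, suspect aggregation or concentration errors.

- Grow more culture for poor expressers, inducing overnight at about 18 °C, and match resin volume to expected yield, since spare capacity collects contaminants.
- Nucleotide during purification can change an AAA ATPase mutant's yield and apparent phenotype, even with ATP in the assay. This may not hold for ClpX, so pilot split pellets of wild type and two poor yielders, with and without 1 mM ADP in every buffer. If the comparison changes, purify all variants both ways.
- For His-tagged protein, wash with 20 to 40 mM imidazole and add a 5 mM MgATP wash to remove chaperones. Give every prep the same ion exchange and gel filtration steps, pooling only the peak center.
- Freeze single-use aliquots in 10% glycerol at similar concentrations. Spin after thawing, then quantify, using Bradford if nucleotide is present.
- Assay at one concentration, around 0.3 µM hexamer, because assembly depends on it. Use 30 °C, 5 mM ATP with excess magnesium, matched buffer and ADP carryover and one saturating substrate batch.
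- Run triplicates, substrate-only blanks and the same reference wild type on every plate.

Purify the twelve in batches of four with a parallel wild type, ideally twice independently, and report both rates alongside the ratio. Before starting, take the Walker B mutant E185Q through the protocol at low yield. Appreciable activity there suggests that your purification needs more work.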